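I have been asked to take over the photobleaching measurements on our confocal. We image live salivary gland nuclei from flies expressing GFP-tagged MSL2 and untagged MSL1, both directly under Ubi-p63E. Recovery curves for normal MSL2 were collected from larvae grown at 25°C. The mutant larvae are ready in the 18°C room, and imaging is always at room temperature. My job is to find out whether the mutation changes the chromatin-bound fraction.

Those waiting larvae could mislead me. Ubi-p63E products can accumulate to higher levels at 18°C, opposite to what GAL4/UAS would suggest, and excess unbound MSL2 would look like weaker binding. Sharing a microscope temperature does not erase the rearing history. I will grow both genotypes at 25°C with matched copy numbers and record fresh curves. The increase is known only for co-expressed MSL1 and MSL2 at 86Fb, so before using any cool-reared material I will blot our tagged line's glands from both temperatures and compare loading-normalized signals.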